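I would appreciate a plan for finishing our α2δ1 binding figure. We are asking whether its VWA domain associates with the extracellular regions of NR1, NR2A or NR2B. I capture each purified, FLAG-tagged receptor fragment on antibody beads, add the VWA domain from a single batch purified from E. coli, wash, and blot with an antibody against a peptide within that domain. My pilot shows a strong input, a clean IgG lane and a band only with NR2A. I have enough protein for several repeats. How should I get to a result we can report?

You can finish this with the antibody you have. An apparent NR2A preference needs extra care when α2δ1 comes from tissue or mammalian cells, where partners may bind differently glycosylated pools and an internal antibody might miss some. In that setting, you would score each precipitate with α2 N-terminal and δ1 antibodies. Your prey is one batch of an unglycosylated bacterial product, so every bait meets the same form, and your input shows that the antibody detects it.

I would run a standard comparison.

1. Check that the VWA preparation is intact and soluble, and spin out aggregates before use.
2. Load the beads with equal molar amounts of the three receptor fragments. Include control IgG beads and anti-FLAG beads without bait.
3. Add the same concentration of VWA domain to every tube, and keep the buffer, incubation time and washes identical.
4. Elute in reducing sample buffer and run all samples on one gel beside a dilution series of the input. Choose a secondary that does not reveal IgG light chain, which may run near your domain.
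5. Probe with your existing antibody, and verify bait capture on a parallel FLAG blot.
6. Within the linear range, calculate (prey signal − control signal) / bait signal for each fragment.
7. Repeat with independently assembled reactions and plot every value.

If NR2A alone reproducibly exceeds the controls and all the baits are recovered well, report association with NR2A and no detectable association with the other two. A blank NR1 lane would be suspicious with assembled receptors, which all contain NR1, but your subunit fragments are tested separately, so it presents no contradiction.

Word the conclusion in terms of the isolated domains and your binding conditions, since the experiment does not establish what full-length α2δ1 prefers in neurons.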